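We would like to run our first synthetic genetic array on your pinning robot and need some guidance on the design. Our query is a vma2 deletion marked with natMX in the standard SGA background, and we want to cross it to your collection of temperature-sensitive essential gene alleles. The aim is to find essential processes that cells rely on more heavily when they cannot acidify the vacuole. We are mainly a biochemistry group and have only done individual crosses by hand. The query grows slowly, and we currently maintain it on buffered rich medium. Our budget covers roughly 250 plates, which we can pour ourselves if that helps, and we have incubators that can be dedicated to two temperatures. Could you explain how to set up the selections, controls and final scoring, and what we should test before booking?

I would screen vma2Δ alongside a neutral natMX control query, such as ura3Δ::natMX, in three independent runs, selecting at 22°C and provisionally scoring at 26°C and 30°C. Use 1536 format with four colonies per allele and a control border.

Before booking, take both queries through the whole procedure by hand with about eight alleles. The main risk is the medium, because vma2Δ prefers pH 5 while G418 loses potency in acid. Compare pH 5, 5.5 and 6, choosing one where resistant vma2Δ cells grow and sensitive cells die. Also check sporulation, canavanine and thialysine tolerance, and that the query fails at pH 7.5 with 60 mM calcium chloride.

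Use identical medium for both queries, since buffering can weaken temperature sensitivity. On pH 5 YPD, glc7-12 and rsp5-1 grow even at 37°C, while their vma2Δ doubles barely do. Other alleles and synthetic medium may differ, so also try your pilot strains at 34°C and 37°C, and raise the upper scoring temperature if that separates doubles from both singles better.

Mate on YPD for one to two days, giving the vma2Δ lawn a day's head start. Select diploids for two days on 200 mg/L G418 and 100 mg/L clonNAT, then sporulate for seven days. Select MATa haploids twice on synthetic medium lacking histidine, arginine and lysine, with 50 mg/L each of canavanine and thialysine. Next add G418, then both antibiotics, allowing two to three days per round. Use 1 g/L monosodium glutamate as the nitrogen source, since ammonium sulfate impairs selection. Finally, pin onto two double selection plates, reset your incubators to the scoring temperatures, and photograph on days two to four.

That makes nine plates per array plate per query. If the collection occupies four, three runs take 216, leaving 34 for lawns, source copies and the pilot. Drop to two runs if the pilot needs repeating, and pour each stage as one batch on a level bench.

Score with SGAtools, normalising within plates to account for the query's slow growth. Start with reproducible scores below about minus 0.3, favouring complexes with several hits. Exclude genes linked to either query marker, CAN1 or LYP1, and alleles that barely grow in the control. Confirm your best hits by tetrad dissection and spotting, since poor germination can mimic an interaction.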